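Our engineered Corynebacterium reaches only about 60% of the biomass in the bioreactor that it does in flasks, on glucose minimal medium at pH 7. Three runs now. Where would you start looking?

I'd look at oxygen supply first, then at any differences between the flask and reactor media. The DO trace and an HPLC run on your final samples should separate the main causes.

1. If DO approaches zero, or lactate, succinate or acetate appears, oxygen limitation is wasting your carbon. Check the probe calibration and hold 30% DO with a stirrer cascade and up to 1 vvm air.

2. If growth stops with glucose remaining, suspect a missing nutrient. Dropping urea for the reactor removes nitrogen, and autoclaving complete medium can precipitate metals. Control pH with ammonia, and add filter-sterilised trace elements, biotin (0.2 mg/L) and protocatechuate (30 mg/L) after cooling. Ammonia may not fully replace urea in an oxygen-limited Δldh strain, possibly because less acid means less ammonia dosed, or because urea also supplies CO2. If that describes your culture, try restoring 5 g/L filter-sterilised urea, with acid ready for an early pH rise.

3. If there is a long lag, early aeration may be stripping the CO2 that dilute cultures need. Start at 0.1 to 0.2 vvm and inoculate to an OD of 1 to 2 from an exponential seed.

4. If glucose is exhausted without those acids, check your product titre, since better production can cost biomass.

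On the next run, move some freshly inoculated reactor broth into a baffled flask, buffered as usual, beside your normal control. Poor growth there implicates the medium or seed, while normal growth points to reactor conditions. Compare dry weights too, because flask evaporation inflates OD and foam carries cells onto the vessel wall.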